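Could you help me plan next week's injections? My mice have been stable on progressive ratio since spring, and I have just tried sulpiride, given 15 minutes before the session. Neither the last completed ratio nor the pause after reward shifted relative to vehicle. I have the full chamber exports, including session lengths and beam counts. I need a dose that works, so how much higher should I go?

The usual move is to escalate until breakpoint drops, but that can take you past a dose that is already active. Spontaneous movement can give way to a dopamine antagonist before thoroughly trained responding does, so expect different answers from the two. From your exports, calculate breaks per minute for each beam and compare drug with vehicle within mice. If those rates are down, keep the dose and pilot a 40-minute wait, since sulpiride enters the brain poorly. The pattern is not guaranteed, so measure both activity and breakpoint again.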